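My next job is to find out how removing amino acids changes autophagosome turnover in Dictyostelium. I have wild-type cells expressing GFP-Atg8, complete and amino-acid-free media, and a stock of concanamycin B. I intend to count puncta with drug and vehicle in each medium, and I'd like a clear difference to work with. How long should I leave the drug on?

Two hours at 1 μM would clearly block flux, but it also mildly shifts puncta in atg1 knockouts, which can't form autophagosomes. I'd miss that using only wild type. Starved knockouts may behave differently, so I need both media in my pilot.

I'll get the knockout with the same reporter and test several times in both strains, starting at the 1.5-hour compromise, with independent repeats. My alternative is an hour of EDTA-free protease inhibitors at 2.5 times the recommended concentration. Comparing drug-minus-vehicle counts, I'll take an exposure where wild type responds measurably and the knockout barely does.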